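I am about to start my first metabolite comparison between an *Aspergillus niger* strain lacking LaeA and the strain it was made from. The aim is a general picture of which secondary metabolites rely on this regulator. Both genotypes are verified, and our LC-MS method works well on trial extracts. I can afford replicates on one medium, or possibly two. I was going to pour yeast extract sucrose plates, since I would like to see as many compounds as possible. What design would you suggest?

The medium with the most peaks can conceal the differences you want. Yeast extract sucrose (YES) allows asperrubrol, atromentin and JBIR86 to form without LaeA, whereas Czapek yeast autolysate (CYA) agar exposes their dependence. Pour CYA instead. Expect to give up only a little coverage, while YES alone might hide something like half of the affected compounds. That estimate rests on one lineage, and running both media would check it in yours.

Grow the strains together for seven days in a dark incubator at 25 °C. Take three plugs from every plate, extract with ethyl acetate, dichloromethane and methanol, then dry and reconstitute in methanol. Compare areas across all peaks, including those unique to the mutant. Record pH, since reduced acidification may have effects of its own, and verify hits with an independent deletion.

For a second condition, choose YES to demonstrate the bypass, or liquid nitrate minimal medium to find further changes. The liquid cannot substitute for CYA, because atromentin and JBIR86 may be undetectable off agar. Present your conclusions one medium at a time.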